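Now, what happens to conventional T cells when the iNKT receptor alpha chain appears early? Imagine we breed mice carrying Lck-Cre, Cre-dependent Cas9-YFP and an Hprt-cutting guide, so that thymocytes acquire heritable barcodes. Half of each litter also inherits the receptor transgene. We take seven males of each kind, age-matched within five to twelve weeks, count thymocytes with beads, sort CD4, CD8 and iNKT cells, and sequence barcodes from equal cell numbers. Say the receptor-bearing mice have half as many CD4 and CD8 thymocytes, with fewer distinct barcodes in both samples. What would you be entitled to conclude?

A barcode begins as a cut in an early thymocyte, is copied as that cell divides, and is counted only if its descendants reach a sorted population. At the first step, Cre, Cas9 and Hprt loss could themselves impair development. However, both groups of littermates carry that burden. Explaining a twofold difference would require a strong interaction with the receptor transgene, which is much less likely than a direct effect of premature receptor expression.

A cell could also pass through unmarked. If early receptor signalling hastens development, fewer cells might be edited, lowering diversity without removing clones. Cutting can continue as long as the target remains intact, though, and maturation takes many days, so a large shortfall is unlikely. The YFP-positive fraction and the proportion of unedited reads would reveal one.

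Finally, a marked precursor could die, divide less, become an iNKT cell, or enter a double-negative population that is never collected. All these routes can remove its barcode from the conventional samples. That limits the explanation, but leaves the deficit real. Sequencing equal cell numbers also means that the lower diversity is not simply the result of collecting half as many cells.

With comparable editing and read depth, the supported conclusion is that the early receptor transgene reduces conventional CD4 and CD8 thymocyte numbers and narrows their clonal diversity, consistent with fewer precursors contributing appreciably. The data do not distinguish death, diversion and uneven expansion. Nor do they give an exact number of lost clones or measure TCR repertoire diversity, since independent cells can acquire identical indels and the barcode is separate from the receptor.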